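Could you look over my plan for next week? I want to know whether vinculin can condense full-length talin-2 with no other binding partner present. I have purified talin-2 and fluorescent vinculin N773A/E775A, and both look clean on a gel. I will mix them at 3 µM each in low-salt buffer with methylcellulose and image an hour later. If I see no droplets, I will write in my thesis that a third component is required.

That conclusion would blame a missing partner for what is probably incompletely opened vinculin. N773A/E775A weakens only one of two head–tail contacts, so expect a blank field.

First add the tail substitutions K944Q/R945Q/K1061Q to your full-length construct, disrupting both contacts. Then titrate this fivefold mutant with talin-2, beside your current protein under identical conditions. Only the fivefold mutant should give droplets. Do not use the talin-binding D1 fragment as a shortcut, since it also fails. Limit your thesis claim to low-salt, crowded solution, where this requirement is established.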